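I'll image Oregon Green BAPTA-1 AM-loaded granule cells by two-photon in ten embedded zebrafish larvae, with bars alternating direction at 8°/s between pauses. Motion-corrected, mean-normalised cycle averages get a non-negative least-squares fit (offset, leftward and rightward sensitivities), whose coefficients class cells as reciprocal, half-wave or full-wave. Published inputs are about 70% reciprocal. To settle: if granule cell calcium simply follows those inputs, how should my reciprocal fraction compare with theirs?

My reciprocal fraction should come out far below 70%, and essentially at zero with the fit as written, even if the cells follow their inputs faithfully.

A reciprocal cell rises above its pause level for one direction and falls below it for the other. With an offset and two positive-going motion regressors, that requires one negative sensitivity, which non-negative least squares forbids. The fit will set that coefficient to zero, lower the offset to compromise, and report a half-wave cell. Mean normalisation only rescales the trace, and more larvae would just repeat the bias. Calcium imaging could push the same way, since suppression is hard to see if resting activity is low, and slow decay can blur the baseline during short pauses.

I should let both sensitivities take either sign, include the indicator decay, and make the pauses long enough to reach baseline. Then I'll run simulated inputs that are 70% reciprocal, with realistic resting signal and noise, through the same analysis. Only a shortfall against that recovered fraction would suggest rectification in granule cells.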